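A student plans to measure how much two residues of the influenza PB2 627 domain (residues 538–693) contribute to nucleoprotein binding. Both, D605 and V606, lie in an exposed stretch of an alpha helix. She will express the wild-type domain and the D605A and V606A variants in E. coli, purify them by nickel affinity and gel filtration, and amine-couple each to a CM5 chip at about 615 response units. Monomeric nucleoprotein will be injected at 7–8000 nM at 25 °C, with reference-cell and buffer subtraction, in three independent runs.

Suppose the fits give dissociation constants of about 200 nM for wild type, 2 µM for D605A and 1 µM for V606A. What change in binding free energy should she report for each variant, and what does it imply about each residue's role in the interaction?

We start with ΔΔG = RT ln(Kd variant/Kd wild type), where RT is 0.592 kcal/mol at 25 °C. The ratios are ten and five, so we ask whether anything could fake changes of that size.

Does the concentration range suffice? At 8 µM we reach about 98% occupancy for wild type, 80% for D605A and 89% for V606A, enough to constrain all three fits. With an 18 kDa domain and a 56 kDa analyte, 615 response units gives a theoretical maximum near 1,900. Transport could distort fast rate constants on that surface, but it would not shift equilibrium plateaus, so we can compare against a steady-state fit.

Could the variants be misfolded? Both positions are exposed, and alanine favours helices more than aspartate or valine does. A domain with a typical stability of several kcal/mol would need to be about 80–90% unfolded for a folding equilibrium to explain these shifts. A permanently inactive fraction would mainly lower the maximum response and leave Kd alone. Similar gel filtration profiles and binding capacities would be reassuring, and circular dichroism is an easy confirmation.

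She should report about +1.4 kcal/mol (5.7 kJ/mol) for D605A and +1.0 kcal/mol (4.0 kJ/mol) for V606A. Both side chains contribute moderately to binding, consistent with this helix forming part of the interface, although neither is indispensable and the energies alone do not prove direct contact. D605 appears to contribute somewhat more, provided the twofold difference exceeds her run-to-run error.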